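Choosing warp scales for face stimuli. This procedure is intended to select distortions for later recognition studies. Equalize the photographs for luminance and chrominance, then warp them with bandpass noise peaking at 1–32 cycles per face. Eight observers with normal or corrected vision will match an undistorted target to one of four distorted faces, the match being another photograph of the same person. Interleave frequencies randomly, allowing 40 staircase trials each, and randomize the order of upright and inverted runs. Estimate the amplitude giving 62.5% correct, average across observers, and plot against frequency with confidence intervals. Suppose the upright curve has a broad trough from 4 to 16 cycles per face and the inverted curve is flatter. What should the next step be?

Each staircase finds how much warp brings matching halfway from perfect to chance, so low thresholds mark the most disruptive scales. Could a few observers create the trough? Everyone sees every frequency, so differences in overall skill mainly shift the curve's height. Differing individual optima could broaden it somewhat, but a band that works across people is what later group studies need. The flatter inverted curve, from the same observers, suggests that the tuning reflects upright face processing.

The next step is to build the recognition stimuli at 4–16 cycles per face, using 8 if only one scale is wanted. Choose amplitudes bracketing the upright thresholds, and keep inverted faces as the comparison.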